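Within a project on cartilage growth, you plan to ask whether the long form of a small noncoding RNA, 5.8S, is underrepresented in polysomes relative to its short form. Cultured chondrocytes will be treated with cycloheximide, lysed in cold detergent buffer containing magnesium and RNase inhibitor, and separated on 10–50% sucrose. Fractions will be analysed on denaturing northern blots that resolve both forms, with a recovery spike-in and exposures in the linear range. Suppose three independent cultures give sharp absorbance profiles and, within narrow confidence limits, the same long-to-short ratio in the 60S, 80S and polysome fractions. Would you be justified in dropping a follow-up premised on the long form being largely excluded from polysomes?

Let's start with what position in a gradient tells us. For an RNA's presence in heavy fractions to indicate translation, it must be there as part of a translating complex. For many small noncoding RNAs that is doubtful, because they can travel in unrelated particles or bind after lysis. But 5.8S is a structural component of the large subunit, present in one copy and base-paired to 28S. It will not swap between ribosomes in cold magnesium buffer, so our ratio counts the two kinds of subunit directly.

Could we be seeing inactive long-form subunits that contaminate the polysomes? Precursor particles sediment mainly around the subunit and monosome region, and sharp profiles argue against extensive smearing or aggregation. More decisively, if the long form were largely excluded, contaminants would have to supply nearly all its polysomal signal, in just the amount needed to match the 60S and 80S ratios in three cultures. That is implausible against the abundant rRNA in resolved polysome peaks.

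We might also worry that the 80S peak includes idle ribosomes, or that cycloheximide allows some extra loading while elongation is blocked. Neither rescues the hypothesis. We have the free 60S and polysome fractions to compare independently of the 80S, and subunits unable to enter translation would still accumulate in the light fractions. We see no such enrichment.

As for measurement, the two forms differ by only a few nucleotides and are resolved in the same lane. Losses should affect both alike, and any constant probe or transfer bias cancels across fractions. Linear exposures rule out saturation flattening a difference, while the narrow confidence limits leave no room for a large one.

The forms could still differ in which messages they translate, but that is a separate hypothesis. The risk that we have missed wholesale exclusion in these chondrocytes is very small, and we are justified in dropping the follow-up.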